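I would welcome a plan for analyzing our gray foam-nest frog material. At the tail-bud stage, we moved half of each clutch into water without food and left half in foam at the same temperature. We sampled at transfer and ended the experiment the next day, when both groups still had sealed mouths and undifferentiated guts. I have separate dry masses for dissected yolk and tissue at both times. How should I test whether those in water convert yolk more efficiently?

Comparisons like this can mislead once larvae are able to swallow. Even in clean-looking water they may have full guts and feces within two days, while siblings in foam remain yolk-filled, so both groups need gut inspection before growth is credited to yolk. Your animals finished with sealed mouths and undifferentiated guts. They could not have eaten, and the ordinary yolk budget applies.

For each clutch and treatment, subtract mean starting tissue mass from mean final tissue mass. Then subtract mean final yolk mass from mean starting yolk mass. Divide the tissue gain by the yolk loss to obtain efficiency.

Take the water-minus-foam difference within each clutch, and report its mean and confidence interval, treating clutches as the replicates. A paired t-test is suitable if those differences are roughly normal. Also compare yolk lost per hour, because using yolk faster is different from building more tissue per milligram of it.

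You can interpret a clear difference in efficiency as a difference in yolk conversion, using the data you already have.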